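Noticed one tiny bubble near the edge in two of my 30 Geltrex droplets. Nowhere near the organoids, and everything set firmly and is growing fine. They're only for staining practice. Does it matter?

No, it doesn't matter. A tiny bubble at the edge of a firmly set droplet won't affect organoids growing well away from it, so keep all 30 and carry on as planned. Don't try to pop the bubbles, as you're more likely to tear the gel than improve anything.

They often disappear on their own in culture. At most you'll see a small round hole in a section or a bright ring in a whole mount, which is easy to avoid when imaging.

For the next batch, stop at the pipette's first stop when dispensing and leave a little Geltrex in the tip, since that last push is the usual source of bubbles.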